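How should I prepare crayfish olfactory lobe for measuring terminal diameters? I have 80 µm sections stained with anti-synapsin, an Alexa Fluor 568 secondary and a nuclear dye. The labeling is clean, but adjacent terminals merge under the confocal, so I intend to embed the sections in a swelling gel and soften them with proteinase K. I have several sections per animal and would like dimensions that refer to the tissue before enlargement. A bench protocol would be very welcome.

The fluorescence in such a gel starts as dye on your antibodies. Some is lost during polymerization, more during digestion, and the rest is diluted by the cube of the linear expansion factor. Simply digesting and swelling can therefore leave terminals too faint to outline.

The most useful addition is another complete antibody round between digestion and swelling. Although proteinase K cuts proteins, it can leave epitopes or anchored primary fragments for new antibodies to bind. Reserve at least four extra days.

1. Put aside an unexpanded section from every crayfish.
2. Treat the remainder with 0.1 mg/ml Acryloyl-X overnight, then form the gels at 37 °C for 2–2.5 hours.
3. Leave them in 8 U/ml proteinase K overnight at room temperature, and clear out the enzyme with PBS.
4. Apply anti-synapsin again, matching your first incubation. A typical recipe is 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum, for two days at 4 °C.
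5. Wash, then add fresh secondary at 1:250 in PBS with 1% goat serum, also for two days at 4 °C.
6. Wash, refresh the nuclear dye if needed, and swell with six water changes of 15 minutes.
7. Measure ten nuclei of one cell type in each gel and its reserved section. Divide the expanded mean diameter by the unexpanded mean to get E, then divide terminal diameters by E.
8. Check labeling throughout the depth. Assess distortion by aligning before-and-after images of one nucleus with a similarity transform, followed by a B-spline fit.

The improvement is known qualitatively from honeybee and may not carry over to crayfish, especially with harsher digestion. From one animal, prepare once-stained, fully restained, secondary-only restained and never-primary gels. Compare background-subtracted mean intensity multiplied by E³, at identical settings and depths. If full restaining beats secondary alone, the new primary is probably contributing. Omit the repeat if it only raises background or one round is already bright enough.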